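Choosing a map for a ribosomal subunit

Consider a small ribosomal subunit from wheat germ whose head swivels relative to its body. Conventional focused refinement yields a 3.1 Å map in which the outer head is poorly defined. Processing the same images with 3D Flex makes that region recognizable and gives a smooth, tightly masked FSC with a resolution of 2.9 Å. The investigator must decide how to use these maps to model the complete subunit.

Such reconstructions arise by passing both half-sets through one learned deformation model. This may also correlate their solvent noise, which a tight mask conceals. Therefore, inspect the unmasked FSC of unfiltered halves up to Nyquist.

High-frequency correlation missing from the conventional control suggests overfitting. When it appears, the flexible map should guide only restrained fitting of the head, after filtering to a local resolution substantially coarser than the suspect range. The complete subunit is then refined against the focused map with reference restraints. When it is absent, the improved map can serve throughout, within its local resolution.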